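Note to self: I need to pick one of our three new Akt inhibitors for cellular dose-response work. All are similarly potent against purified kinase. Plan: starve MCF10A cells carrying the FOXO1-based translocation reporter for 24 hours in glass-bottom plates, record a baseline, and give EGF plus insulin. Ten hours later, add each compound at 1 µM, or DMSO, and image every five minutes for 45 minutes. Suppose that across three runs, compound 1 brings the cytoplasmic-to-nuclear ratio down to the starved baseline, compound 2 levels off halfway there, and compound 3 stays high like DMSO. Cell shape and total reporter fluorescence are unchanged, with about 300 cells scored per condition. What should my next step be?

All three compounds inhibit purified kinase similarly, so their differences probably arise between the pipette and Akt. A compound could precipitate, bind something in the medium, enter slowly, be pumped out or metabolized, or lose against cellular ATP. Any of these could explain compound 3. Compound 2 levels off, which suggests steady partial inhibition more than slow entry. Sorting this out would matter for rescuing either molecule, but I only need one that works.

Once inside, compound 1 could also reach other targets. Inhibiting PI3K or blocking nuclear export would put the reporter in the nucleus too. However, I already know it inhibits Akt, and a return to the starved baseline is just what that predicts. An export block might well overshoot that level, although it wouldn't if starvation already makes the reporter almost entirely nuclear.

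Then there is the reporter itself. The ratio could fall because cytoplasmic protein was destroyed or leaked out, but total fluorescence would fall with it. A fluorescent compound collecting in nuclei should raise the total, and rounding that confused segmentation would show as a shape change. None of that happened. The growth factor signal could fade over ten hours, but DMSO cells stay high. With three runs and about 300 cells per condition, chance is a poor explanation for such a wide separation.

I would take compound 1 into the dose-response, using the same timing and half-log steps from about 1 nM to 10 µM alongside DMSO. Most points belong below 1 µM, since that dose already gives the full response. My one check would be a blot for phosphorylated PRAS40 at a few matching doses, which should fall with the ratio if Akt output is really being lost. I am confident that this is the right compound to advance, though its selectivity remains unmeasured, and I would not delay to troubleshoot the other two.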